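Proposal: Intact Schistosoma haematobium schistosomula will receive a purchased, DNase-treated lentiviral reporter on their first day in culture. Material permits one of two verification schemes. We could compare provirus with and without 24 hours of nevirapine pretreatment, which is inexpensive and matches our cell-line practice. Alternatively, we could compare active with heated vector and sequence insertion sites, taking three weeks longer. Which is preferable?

Review: These schemes differ in where the control treatment must work. The first acts within the animal, whereas the second is completed in a tube. When an intervention has to get past an organism's defences, a lack of effect cannot distinguish an absent process from an untouched one.

If nevirapine fails to act within your larvae, the cheaper scheme will consume your material and label a functioning vector a failure. In intact S. mansoni schistosomula, antiretrovirals can leave provirus at about untreated levels despite sequence support for integration. Nevirapine is among them, although it needs no activation. Poor penetration or export is conjecture, and sensitivity in your species would need its own test, but I wouldn't stake the project on it.

Take the second scheme. Inactivate a matched dose at 65°C for two hours, and check that early and late cDNA are near background at 24–48 hours. In the active group, require junctions with the vector end and at least 30 uniquely mapped host bases. Remove duplicates, and state how many show the terminal CA directly against host DNA.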